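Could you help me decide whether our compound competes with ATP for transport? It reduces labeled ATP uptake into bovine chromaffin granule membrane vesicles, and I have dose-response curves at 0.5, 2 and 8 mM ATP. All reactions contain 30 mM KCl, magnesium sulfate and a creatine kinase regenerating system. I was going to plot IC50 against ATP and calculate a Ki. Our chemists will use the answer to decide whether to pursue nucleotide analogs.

Hold off on the Ki. The chloride optimum increases with ATP, so 30 mM probably inhibits your low-ATP reactions much more than your high-ATP ones. Adding ATP both supplies substrate and relieves that inhibition, so an IC50 shift need not mean competition.

1. Switch to magnesium acetate, since about 3 mM sulfate halves uptake. Keep your regenerating system, and avoid phosphate and phosphoenolpyruvate, which also inhibit.

2. Without compound, try 0, 2, 5, 10, 15, 20, 30, 50 and 100 mM chloride at each ATP level. Balance with acetate and subtract matched bafilomycin blanks.

3. Rerun each dose-response curve at its own chloride peak. Also repeat the titration with a partly inhibitory dose, to see whether your compound moves the peak.

4. Use oxonol V to test whether the compound weakens the potential. Chloride's own inhibition is not explained by lost potential, so nigericin will not remove it.

A shift that persists is consistent with competition, but call any Ki apparent, because how ATP and chloride interact remains unresolved.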